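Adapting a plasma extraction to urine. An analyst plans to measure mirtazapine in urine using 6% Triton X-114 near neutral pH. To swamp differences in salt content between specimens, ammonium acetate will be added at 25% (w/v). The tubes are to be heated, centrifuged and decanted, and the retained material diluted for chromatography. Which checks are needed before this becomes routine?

Inspect the separation before discarding anything. In plasma, this surfactant with 20–30% ammonium acetate can form a band between two aqueous layers. The density of salty water accounts for the lower layer, while the upper one remains a puzzle. Decanting removes only the upper layer, leaving an extract that looks larger and is more dilute than it should be. Urine may behave similarly and needs its own check.

Spike both dilute and concentrated urines, and process each at 25% and 10% salt. Count the layers and note the height of the viscous phase.

If that phase is at the bottom, decant normally. If it is on top, do not pour. If it is in the middle, decant the upper liquid and attempt to remove the lower liquid through a microsyringe before adding diluent. Assess the attempt by comparing retained volume, recovery and matrix effect with decanting alone and with the 10% tubes.

In plasma, 10% gives two layers with little loss of average antidepressant recovery. Choose it for urine too if it gives a bottom extract and consistent recovery across specimens.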